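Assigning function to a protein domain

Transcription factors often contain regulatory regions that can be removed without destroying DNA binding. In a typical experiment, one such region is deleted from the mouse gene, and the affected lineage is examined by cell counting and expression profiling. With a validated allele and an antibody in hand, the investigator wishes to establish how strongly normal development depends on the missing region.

The customary first comparison is between homozygotes and wild type. Equal gene copies, however, do not guarantee equal protein. A regulatory deletion may increase abundance two- to threefold, allowing quantity to make up partly for lost activity. Even a striking phenotype can therefore be too mild.

Breed deletion-over-null animals from the beginning by crossing Δ/+ with +/−, while also producing homozygotes and a complete-loss reference. Stain cells of equivalent stage for a retained epitope. Relative abundance, from geometric mean fluorescence, is R = (mutant − null)/(wild type − null).

Examine both mutants, but give priority to the one with R closest to unity. This is usually Δ/− when homozygous protein has at least doubled, and Δ/Δ when it is unchanged. Where a single copy undershoots, +/− provides the dosage control. Express defects as fractions of the null effect only after global profiles confirm comparable developmental stages.

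Loss of self-repression is a likely but unproven explanation, and its generality is unknown. Measure protein and mRNA for each allele, since a rise in both suggests feedback.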